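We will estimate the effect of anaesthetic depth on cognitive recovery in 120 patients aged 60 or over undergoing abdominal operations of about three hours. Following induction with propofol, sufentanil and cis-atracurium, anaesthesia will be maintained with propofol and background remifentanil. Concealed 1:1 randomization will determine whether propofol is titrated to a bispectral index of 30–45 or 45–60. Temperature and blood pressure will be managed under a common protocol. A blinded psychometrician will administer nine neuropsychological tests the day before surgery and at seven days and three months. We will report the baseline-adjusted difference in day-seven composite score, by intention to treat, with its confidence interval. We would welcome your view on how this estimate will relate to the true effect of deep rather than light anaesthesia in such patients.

Let's start with how far apart the groups will really be. The ranges touch at 45 and BIS fluctuates, so we might worry that both arms receive much the same anaesthetic. But the midpoints are about 38 and 52. With a within-patient standard deviation of roughly six points, we would find patients across the boundary about 10–20% of the time.

Now we compare timescales. BIS lags by tens of seconds, propofol adjustments act within minutes, and surgery lasts about 180 minutes. We have ample time to correct drift, and brief excursions leave the average depths well separated. Serious dilution would require both arms to sit persistently near 45. With active titration, a gap of roughly 10–15 points is more likely.

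Could practice on the tests hide a decline? Both arms repeat them on the same schedule, so shared learning cancels, and a nine-test composite is unlikely to reach its ceiling in older patients a week after surgery.

For precision, 60 patients per arm and a baseline correlation of roughly 0.7 give us a 95% interval of about ±0.26 standard deviations. We could resolve a moderate effect but might miss a small one.

So we should expect an approximately unbiased estimate of the day-seven effect of targeting deep rather than light propofol anaesthesia, including the extra propofol this requires. The plan stands, and reporting achieved BIS and time in range will show readers the contrast that the estimate represents.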